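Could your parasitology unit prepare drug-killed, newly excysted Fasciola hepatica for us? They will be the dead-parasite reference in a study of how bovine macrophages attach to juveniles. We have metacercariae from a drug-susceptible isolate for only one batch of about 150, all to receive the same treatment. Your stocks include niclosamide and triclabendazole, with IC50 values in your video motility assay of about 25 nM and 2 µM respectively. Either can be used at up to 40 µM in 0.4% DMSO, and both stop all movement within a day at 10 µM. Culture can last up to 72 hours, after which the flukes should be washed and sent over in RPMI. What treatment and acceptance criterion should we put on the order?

Both drugs stop movement at 10 µM, but you need flukes that are dead and stay that way after washing. A paralysed juvenile could still maintain and shed its surface, or recover among your macrophages, and either would spoil the reference.

Niclosamide looks the obvious choice because its IC50 is eightyfold lower. However, that figure measures movement, and the assay has nothing more to report once movement stops. As an uncoupler, niclosamide could drain enough energy to halt the muscles while glycolysis keeps the tissues alive. More drug might then kill, or its effect might simply level off once uncoupling is complete. Being hundreds of times above the IC50 therefore does not guarantee a lethal exposure.

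Triclabendazole is less potent in that assay, but I would expect it to cause progressive structural injury in a susceptible isolate, which is harder to reverse. Death could lag well behind stillness, so a day at 10 µM leaves little margin. With only one batch, I favour the full concentration and time available. The cost is greater tegument damage, which could itself affect attachment, so your reference should be understood as drug-killed flukes with an altered surface.

The 0.4% DMSO is unlikely to matter much. Serum would bind the drug and reduce exposure, so I would leave it out during treatment. Carryover could affect macrophages, but repeated washes and a drug-free interval should reduce it substantially. Prolonged treatment might make the flukes fragile, which calls for gentle transfers rather than a weaker dose.

I would order 40 µM triclabendazole in serum-free RPMI with 0.4% DMSO at 37°C for 68 hours, followed by thorough washing and four hours in drug-free medium before dispatch. Accept the batch only if the flukes remain whole and motionless after that washout, and all of a sample of about fifteen show widespread internal staining with a membrane-impermeant dye such as propidium iodide. Stillness alone should not pass, and the stained sample should be discarded. I am confident about requiring evidence of death beyond motility, and moderately confident that this treatment will deliver it, since your figures do not establish killing by either drug.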